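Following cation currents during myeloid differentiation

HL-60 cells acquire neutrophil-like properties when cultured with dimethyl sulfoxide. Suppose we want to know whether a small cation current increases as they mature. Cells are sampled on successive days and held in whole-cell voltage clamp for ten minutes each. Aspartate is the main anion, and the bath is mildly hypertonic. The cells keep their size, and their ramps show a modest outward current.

Constant size does not guarantee that volume-regulated anion channels are shut. In neutrophils, dialysis by the pipette opens them within minutes without swelling. Even gluconate carries current through them, and aspartate cannot be assumed to do better. An apparent developmental change could thus reflect anion entry.

Either avoid dialysis or block the channels. Amphotericin perforated patch achieves the former, although it prevents delivery of chelators and may be accompanied by spontaneous NADPH oxidase activity. For ruptured patches, bathe the cells continuously in 100 µM NPPB, having tested it against the cation current in perforated cells. Use gluconate on both sides and a pipette ionic strength of roughly 150 mM. Control proton current with 100 µM free Zn²⁺, supplementing zinc and calcium to offset binding.

A cell line may differ from primary neutrophils, so check each stage of differentiation. Late in a recording, substitute chloride for bath gluconate, keeping free divalents fixed and correcting junction potentials. A larger outward current shows that anions still contribute.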